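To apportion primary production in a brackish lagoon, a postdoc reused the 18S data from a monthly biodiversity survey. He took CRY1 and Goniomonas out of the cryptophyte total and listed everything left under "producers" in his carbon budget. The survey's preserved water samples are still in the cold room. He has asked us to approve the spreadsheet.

We cannot approve the producer column yet. Cryptophytes without plastids apparently share genus assignments with photosynthetic ones, so his exclusions may leave many consumers booked as producers. He should count and size chloroplast-bearing cryptophytes in each month's preserved sample, multiply concentration by mean cell volume for each taxon, and base the column on the summed biovolume. The evidence is limited and comes from fresh water, so he should also score probe-labeled lagoon cryptophytes for chloroplast fluorescence to learn how many lack plastids there.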